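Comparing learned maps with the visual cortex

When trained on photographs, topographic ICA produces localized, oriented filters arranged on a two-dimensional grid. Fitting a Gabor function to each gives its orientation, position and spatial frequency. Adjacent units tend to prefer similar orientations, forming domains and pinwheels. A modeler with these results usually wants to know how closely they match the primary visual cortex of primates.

The comparison belongs in visual space. Draw every well-fitted unit at its receptive-field center, color it by orientation, and apply no smoothing. Then test whether units of similar orientation gather more than chance predicts, shuffling orientations among the centers to allow for uneven placement. A grid can substitute for cortex only when it is smoothly retinotopic throughout. In topographic ICA, retinotopy is merely local, and remote clusters with different orientations share image locations. The same units can therefore form pinwheels on the grid and a salt-and-pepper mixture in the visual field.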